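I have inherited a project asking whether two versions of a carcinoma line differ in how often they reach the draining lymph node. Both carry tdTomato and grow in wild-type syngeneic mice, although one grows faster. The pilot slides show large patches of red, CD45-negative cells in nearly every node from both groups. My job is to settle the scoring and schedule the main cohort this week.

Before believing those patches, I need to know whether they sit in follicles. Follicular dendritic cells can hold tdTomato drained from the primary without any cancer cell arriving. They lack CD45, have large nuclei and join into networks, so even demanding clusters would let them through. Counting them in both groups would flatten a real difference. A tumour-free control cannot warn me, because it has no reporter source.

So I will cut at least three separated levels and stain with CD21/35 for the networks, IgD for the follicles, and DAPI. Any red mesh tracking bright CD21/35 gets excluded. Neighbouring sections get CD169 and LYVE-1, so that I can recognise lymphatics and discard macrophage speckles. With the labels hidden, I will accept only whole, nucleated, reporter-filled cells lacking those markers, taking z-stacks near follicles. I must fix the cutoff for a positive mouse beforehand.

The schedule has to follow primary size, since a single harvest day would mix faster growth with greater spread. I will log tumour weights and days since implantation, and measure the excluded network area to see how misleading it would have been.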